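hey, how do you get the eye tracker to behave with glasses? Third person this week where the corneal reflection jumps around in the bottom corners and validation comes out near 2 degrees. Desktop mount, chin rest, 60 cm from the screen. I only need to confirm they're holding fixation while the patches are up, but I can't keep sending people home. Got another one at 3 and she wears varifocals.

Most likely the tracker is mistaking glare off the lenses for the corneal reflection. Since you only need fixation, calibrate with five points over the central half of the screen and skip those corners.

Then watch the eye image while she looks around:

1. If a bright blob approaches the pupil, tilt the glasses slightly by raising the arms at her ears, or shift the camera or illuminator a few centimetres.
2. If the rim cuts across the eye, reseat the glasses or raise the camera as far as you can without blocking the screen.
3. If the image is hazy or has stray glints, clean the lenses, close the blinds and redo the thresholds. Try the other eye too.

Varifocals are harder because their power changes down the lens. Message her now to bring contacts or single-vision glasses that work at 60 cm, if she has any. Otherwise, set the chin rest so that fixation and the patches look sharp before calibrating, and recheck after any tilting.

Aim for under 1 degree of error at the centre, with a drift check every block and a fixation window of about 2 degrees radius, provided that excludes the patches. If tracking still fails, try pupil-only mode, if available, with her head well supported. Failing that, monitor the eye video for saccades and flag the session.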